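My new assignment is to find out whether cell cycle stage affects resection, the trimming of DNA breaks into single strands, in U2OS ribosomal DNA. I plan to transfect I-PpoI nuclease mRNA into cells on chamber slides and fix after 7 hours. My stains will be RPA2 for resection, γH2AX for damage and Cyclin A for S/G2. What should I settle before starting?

Above all, I must fix a slide from the same transfection at 2 hours. In U2OS given I-PpoI mRNA, resection keeps largely to S/G2 that long, then starts showing in G1 by around 4 hours, so my 7-hour slide alone could hide the difference. At both times I will compare nucleolar RPA foci per damaged cell between Cyclin A-positive and Cyclin A-negative cells, using inactive nuclease for each group's background. If the gap narrows late, I will take my answer from 2 hours and write up late G1 signal separately.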